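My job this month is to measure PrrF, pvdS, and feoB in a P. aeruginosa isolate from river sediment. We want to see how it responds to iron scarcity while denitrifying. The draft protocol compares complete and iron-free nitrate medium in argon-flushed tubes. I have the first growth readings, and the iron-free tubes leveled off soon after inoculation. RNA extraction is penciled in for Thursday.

That early plateau does not tell me the starvation genes are on. Denitrifying cells deprived this way can stop growing with PrrF and pvdS hardly changed, perhaps because their respiration needs so much iron. I could wrongly call this isolate unresponsive.

I will keep the iron and add calprotectin, whose Fe(II) binding should trigger the response while still allowing division. Every tube gets complete medium with 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium to tighten the protein's grip on metals. I will seed oxygen-free, acid-washed glass tubes at OD600 0.05 from a replete starter and sample after around 8 hours at 37°C.

This is a new strain, and the approach has not worked uniformly across labs, so Thursday becomes a pilot of 0, 10, and 20 µM protein with matched buffer. I will keep the lowest dose at which PrrF is induced and colony counts keep increasing. I will also check nirS against aerobic cells, and measure znuA and mntH2 because calprotectin takes other metals too.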